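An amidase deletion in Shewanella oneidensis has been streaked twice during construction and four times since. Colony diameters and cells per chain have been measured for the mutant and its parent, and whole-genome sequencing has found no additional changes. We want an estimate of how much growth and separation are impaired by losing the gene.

For one trait, let D(n) be the defect relative to the parent after n passages. We want D(0), but measured D(6). Defining A(n) as the amount recovered during propagation gives

D(0) = D(6) + A(6).

The usual estimate assumes A(6) = 0. Sequencing cannot establish this, because an amidase mutant can recover substantially within about five passages without a detectable suppressor. Nor can complementation, which could rescue either state. The evidence is qualitative and from one species, so A has no known value and must be approached by measurement.

At the earliest observable passage e,

D(e) − D(6) = A(6) − A(e).

Therefore, rebuild several independent mutants, keep even tiny colonies, and freeze and score them immediately on plates. Carry them and the parent to passage six, then compare stocks side by side with minimal regrowth. Calculate the difference separately for each trait. For chaining, use gentle light microscopy and include the longest chains and clumps, since short chains can occur at both stages.

A reproducibly positive difference means reporting both states and passage numbers, with D(e) as the best estimate. No difference supports using passaged cultures. A(e) remains unknown, and inducible depletion could probe it.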